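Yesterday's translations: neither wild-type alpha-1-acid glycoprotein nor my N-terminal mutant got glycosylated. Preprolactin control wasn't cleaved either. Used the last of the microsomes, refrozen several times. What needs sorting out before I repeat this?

Your microsomes have almost certainly lost activity through refreezing. Preprolactin failed too, so this run says nothing about your mutant.

- Get a fresh batch, snap-freeze single-use aliquots and store at −80 °C.
- Titrate with preprolactin first, using roughly 0.5 to 2 µL per 25 µL reaction at 30 °C for an hour. Include membranes from the start, since entry is cotranslational.
- Look for a product about 3 kDa smaller that survives proteinase K (0.1 mg/mL, 30 minutes on ice) unless you add 1% Triton. Stop digestion with PMSF.

If fresh membranes also fail, check for detergent contamination and borrow a proven batch or try semipermeabilised cells. Once the control works, run wild type and mutant together, with and without membranes, and confirm any upward shifts with Endo H.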